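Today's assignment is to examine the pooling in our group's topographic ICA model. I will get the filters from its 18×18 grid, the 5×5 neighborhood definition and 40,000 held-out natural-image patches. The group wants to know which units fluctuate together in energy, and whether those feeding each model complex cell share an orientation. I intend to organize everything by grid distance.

Is grid distance the right coordinate? It would be insufficient if I were claiming a V1-like map, because this model's orientation domains disappear when units are laid out by receptive-field center. For that claim I would need the visual-space plot first.

But I have been asked who is pooled with whom, and the grid defines that. A pool has the same 25 members wherever their receptive fields fall.

So I need each filter's responses to the held-out patches, squared to give energies. I'll correlate those for every pair and average by grid separation, respecting any wraparound used in training. Pairs too far apart to share a pool will be my reference.

For orientation, I'll fit Gabors and set aside poor fits. Within each pool, the magnitude of the mean of exp(2iθ), with θ the fitted orientation, will measure agreement, and randomly assembled pools of equal size will give a baseline. I'll run both analyses on the grid as intended and report them as the model's pooling structure.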